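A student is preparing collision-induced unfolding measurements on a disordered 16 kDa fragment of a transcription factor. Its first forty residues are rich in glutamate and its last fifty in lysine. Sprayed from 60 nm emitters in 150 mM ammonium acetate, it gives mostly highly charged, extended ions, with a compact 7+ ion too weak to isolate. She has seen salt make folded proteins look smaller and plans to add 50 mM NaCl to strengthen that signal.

The acidic and basic ends are the telling detail, because their attraction can hold this chain compact.

**1. What will the NaCl probably do?**

It will weaken the compact signal. Salt screens the attraction, so the chain expands in solution and sprays as more highly charged, extended ions. This outweighs any compaction by sodium adducts.

**2. Which buffer should she use?**

She should omit NaCl and start near 20 mM ammonium acetate. Ionic strength, I = ½Σcᵢzᵢ², sums concentration times charge squared over all ions, including volatile ones. Her current buffer already contributes 150 mM, and her plan would raise that to 200 mM.

**3. How can she confirm the improvement?**

Holding emitter size and gentle source settings constant, she should weight each charge state's area-normalised cross section distribution by its intensity share, sum them, and compare compact fractions across replicates. She can then isolate an intense, low-charge ion with compact mobility. The evidence rests on one protein and includes no unfolding curves, so she should also run a folded control of similar mass, which should not expand with salt.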